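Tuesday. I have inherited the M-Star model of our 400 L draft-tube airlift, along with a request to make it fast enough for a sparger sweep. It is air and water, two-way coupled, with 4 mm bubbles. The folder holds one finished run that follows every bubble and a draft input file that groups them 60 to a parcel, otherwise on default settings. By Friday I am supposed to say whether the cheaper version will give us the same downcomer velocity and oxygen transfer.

These velocities arise from bubbles pushing on water, so I need each parcel to push like all 60. M-Star's default has been the square root of the count, or about eight. That would cost me around half the circulation, while lingering bubbles would keep kLa looking respectable.

I will confirm the third-law coupling exponent and change it from 0.5 to 1, then check mean velocity, holdup and kLa individually against the finished run. I expect the velocities to agree. For a plant-sized model I must recheck stability, because full coupling can overload single cells.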